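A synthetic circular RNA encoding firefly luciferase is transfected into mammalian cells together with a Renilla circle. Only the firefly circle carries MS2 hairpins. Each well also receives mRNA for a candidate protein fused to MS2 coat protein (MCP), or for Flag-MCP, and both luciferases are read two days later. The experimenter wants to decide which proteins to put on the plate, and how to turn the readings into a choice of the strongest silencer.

Each signal is proportional to delivery times output per delivered circle. Firefly/Renilla cancels delivery, so dividing by the Flag-MCP ratio leaves the fraction of output remaining. Nothing in this derivation requires the effector to attack a cap or tail. Indeed, inactive CNOT7 still represses, while the decapping enzyme DCP2 can fail to. Therefore rank candidates by that fraction, starting with CNOT7 and DCP1A, and expect roughly 0.1 or less. The obvious choice, YTHDF2, may leave over half, judging loosely from plasmid-derived circles. Evidence is limited, so confirm the ranking in your cells.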